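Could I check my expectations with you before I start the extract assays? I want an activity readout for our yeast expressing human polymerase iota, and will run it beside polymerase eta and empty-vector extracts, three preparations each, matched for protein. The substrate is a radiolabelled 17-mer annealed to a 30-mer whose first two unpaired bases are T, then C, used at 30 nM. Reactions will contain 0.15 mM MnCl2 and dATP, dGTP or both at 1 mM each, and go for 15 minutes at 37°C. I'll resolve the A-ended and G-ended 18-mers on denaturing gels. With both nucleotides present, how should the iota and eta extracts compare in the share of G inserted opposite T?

I start with what each enzyme does at a template T. Iota is unusual in inserting G there about as readily as A, and often more readily. Eta is error-prone but still strongly prefers the correct A. With both nucleotides at 1 mM, their competition reflects relative catalytic efficiencies even if either alone would drive the reaction to completion.

I wonder whether manganese could erase that contrast, since it relaxes fidelity. Eta would have to go from roughly a few percent G or less to something near half. That seems unlikely at 0.15 mM, particularly with much of the metal bound by nucleotides, whereas iota works well at low manganese. Yeast polymerases will add mostly A and could dilute iota's G share, but the empty-vector extracts will show the size of that background.

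Then I look at the second template base, C. Whenever dGTP is present, an 18-mer can become a 19-mer. Eta should readily extend its correctly paired A product, while iota tends to stall after T. Counting only the remaining 18-mers could therefore exaggerate eta's G share by removing A products from the denominator. It would take extensive, selective depletion to make eta resemble iota, and that would be obvious as a strong longer band. I would quantify those bands too, remembering that G added opposite C is correct incorporation, and use a shorter incubation if few 18-mers remain.

I expect the iota extracts to show a clearly higher share of G opposite T, roughly half or more if expression is good, with a distinct G-ended 18-mer beside the A-ended one. Eta should give predominantly A insertion, much of it possibly extended to the 19-mer or beyond, with little G-ended 18-mer. The empty vector should show little or no G product, making that band in the mixed reaction a sound readout of iota activity.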